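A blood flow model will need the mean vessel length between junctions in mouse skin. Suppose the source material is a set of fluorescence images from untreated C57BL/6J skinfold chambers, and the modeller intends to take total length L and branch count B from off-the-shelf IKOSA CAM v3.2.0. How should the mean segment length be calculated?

Assume that three segments meet at each junction, and neglect free ends. Each segment has two ends, so there are 3B/2 segments, with mean length 2L/(3B).

In chambers, the tool's B can be about ten times the manual value while L is similar, making segments up to about ten times shorter. The excess likely comes from meshed thick vessels and repeated junction marks, though counting rules may contribute. Inspect the widest vessels first, then have one person trace under a fixed capillary rule, skeletonize and count junctions. Calculate 2L/(3B) from that tracing.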